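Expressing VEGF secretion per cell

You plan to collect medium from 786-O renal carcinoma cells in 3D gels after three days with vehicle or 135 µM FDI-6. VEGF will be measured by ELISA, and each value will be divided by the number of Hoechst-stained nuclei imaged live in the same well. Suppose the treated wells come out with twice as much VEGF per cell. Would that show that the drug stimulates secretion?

Examine the denominator first. This treatment leaves about half of gel-grown 786-O cells without a Hoechst-visible nucleus, which alone can roughly double a per-cell value. Nuclear fragments counted separately push the other way, so a fixed correction won't do.

After collecting the medium, stain for 30 minutes with 2 µM calcein-AM and 4 µM ethidium homodimer-1 to show live and dead cells. Include 5 µg/mL Hoechst 33342 for the last 8 minutes. Superimpose these channels on transmitted light and focus through about 100 cells from each group.

Where treated bodies lack nuclei and controls at matching depth stain well, try counting calcein outlines, adding bodies visible only by ethidium or transmitted light. Require neither a nucleus nor a round shape. This count has yet to prove itself on affected cells, so test it against blinded manual scoring. Record inseparable clusters as colonies, which cannot supply a per-cell denominator.

Assign DNA pieces to their surrounding bodies, and report the fractions with undetectable and fragmented nuclei beside any nuclear sizes. Divide VEGF by body counts if they agree with manual scoring, and otherwise use the manual counts.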